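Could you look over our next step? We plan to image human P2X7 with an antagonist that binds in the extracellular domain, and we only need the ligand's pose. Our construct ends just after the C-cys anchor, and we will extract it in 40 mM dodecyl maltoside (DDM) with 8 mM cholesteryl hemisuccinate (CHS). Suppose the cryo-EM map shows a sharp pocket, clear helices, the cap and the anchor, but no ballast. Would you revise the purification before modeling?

I would leave it alone. The time to reconsider extraction is when full-length human P2X7 gives faint cytoplasmic density despite being intact, as it can in low-CHS preparations, unlike the rodent receptors. For that protein I would begin with 40 mM DDM and about 17 mM CHS, which yields maps containing the domain.

Your construct stops before the ballast, however, and no detergent mixture can reveal residues that aren't there. Keep your 8 mM recipe, refine as usual, and model the antagonist.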